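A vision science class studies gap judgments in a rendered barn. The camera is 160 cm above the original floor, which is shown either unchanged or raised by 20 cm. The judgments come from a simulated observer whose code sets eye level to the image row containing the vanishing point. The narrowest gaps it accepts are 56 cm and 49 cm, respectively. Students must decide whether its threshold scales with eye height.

**1. When can subtracting the floor rise give the wrong eye height?**

It can fail when people view pictures, because their perceived eye level may miss the vanishing point and follow the floor upward. Eye height then needs measuring for each person and scene.

**2. Can that happen here?**

No. This observer's eye level is programmed to be at the vanishing point, so subtraction is exact and gives 160 cm and 140 cm.

**3. Does the threshold scale?**

Yes. Both 56/160 and 49/140 equal 0.35, so the geometric ratio settles the question.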